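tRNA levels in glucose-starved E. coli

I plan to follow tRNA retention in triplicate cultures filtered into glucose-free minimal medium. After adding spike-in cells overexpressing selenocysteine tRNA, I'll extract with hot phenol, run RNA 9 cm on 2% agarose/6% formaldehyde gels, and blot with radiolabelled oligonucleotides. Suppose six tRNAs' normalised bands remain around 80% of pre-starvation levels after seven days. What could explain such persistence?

The first thing I'd ask is whether those bands could contain broken tRNA, since agarose resolves small RNAs less sharply than polyacrylamide. However, anticodon cleavage turns a roughly 76-nucleotide molecule into halves of about 35 to 40, which should shift or broaden the band over 9 cm of denaturing 2% gel. To hide major degradation, fragments of all six tRNAs would have to accumulate, retain the probe sites and comigrate for days, although broken tRNAs are usually cleared quickly. That is unlikely. Losing a few nucleotides from the CCA end would go unseen, but that damage is repairable and leaves the molecule essentially retained.

Starved cells can also be harder to extract, but hot phenol limits that bias, and poor recovery would make retention look lower.

The likeliest explanation is that these tRNAs really are stable. Their compact folds and modified bases resist nucleases, and binding to synthetases, EF-Tu and ribosomes can add protection. With growth stopped there is little dilution, and residual synthesis from recycled nucleotides may replace some losses. Your result would mean that most of the pool survives a week, available for regrowth, although it would not show how much is charged or how long individual molecules last.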